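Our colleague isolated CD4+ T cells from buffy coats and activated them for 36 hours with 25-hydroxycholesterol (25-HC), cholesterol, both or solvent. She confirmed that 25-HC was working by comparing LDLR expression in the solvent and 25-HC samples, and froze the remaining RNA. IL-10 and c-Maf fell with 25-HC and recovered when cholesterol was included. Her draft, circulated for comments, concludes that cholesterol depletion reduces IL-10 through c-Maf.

The draft verifies inhibition in the 25-HC sample, but its argument depends on inhibition persisting in the rescued sample. That cannot be assumed, since soluble cholesterol can restore the genes that 25-HC turns down, for reasons that remain unknown.

She should thaw the remaining RNA and run all four treatments together for LDLR, adding HMGCS1, FDFT1 and DHCR7. Each value should be expressed as 2^(−ΔCt), using target Ct less reference Ct, over the matching donor's solvent value.

Should repression persist, a bypass by cholesterol becomes likely. Should it disappear, replenishment, renewed synthesis and neutralised 25-HC all fit. Her conclusion would then need to read, "Cholesterol counteracted 25-HC, and IL-10 tracked expression of the cholesterol biosynthesis pathway." She should avoid the word flux, which would require isotope tracing.

Two smaller points also need attention. Depletion has to be shown by measuring cellular cholesterol, bearing in mind that a total can hide changes in individual membranes. In addition, c-Maf moving in step with IL-10 makes it a candidate mediator and no more.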